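If adding zinc cancels a metal-trapping drug's effect, must the effect involve zinc? With the chelator TPEN, it need not. TPEN captures copper as well, and filling it with zinc prevents both captures. A control that shuts two routes at once cannot say which one mattered, however often it is repeated.

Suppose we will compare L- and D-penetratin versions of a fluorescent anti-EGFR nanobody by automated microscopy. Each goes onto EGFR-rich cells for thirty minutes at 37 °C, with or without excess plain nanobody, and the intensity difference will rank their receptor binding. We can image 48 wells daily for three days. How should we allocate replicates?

Match the parts before counting wells.

| Part | Chelator test | Imaging test |
|---|---|---|
| Control | Added zinc | Plain nanobody |
| Credited route | Zinc removal | EGFR binding |
| Other route | Copper removal | Nonspecific attachment |

In radiotracer assays, plain nanobody can cut a penetratin conjugate's binding to nominally receptor-negative cells, for reasons still unsettled. If that carries over to imaging, the difference is no safe floor for receptor binding, and the stickier version could win. More replicates would merely sharpen the wrong ranking.

Give half the wells to an EGFR knockout of the same line. Two conjugates on two lines, with and without blocker, make eight conditions. Unmodified fluorescent nanobody adds four, allowing four wells per condition each day. Match cell density and exposure. Then subtract the knockout's drop from the parental drop separately for each stereoisomer, and rank the corrected values.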